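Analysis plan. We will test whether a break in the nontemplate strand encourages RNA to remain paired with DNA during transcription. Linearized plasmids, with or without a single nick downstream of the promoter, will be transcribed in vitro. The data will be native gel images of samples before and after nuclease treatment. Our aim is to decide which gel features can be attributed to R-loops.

We will not require RNase H to abolish S1 sensitivity. At a nick, the displaced strand can peel away and fold, apparently into hairpins, so removing the RNA can expose single-stranded template and increase cleavage. We will add both enzymes together and score a sharp fragment ending at the nick plus a smear of downstream fragments. These products will count only if strong signal requires nicking, transcription and both enzymes. Because evidence comes from one GC-skewed region, and poorly folding strands may reanneal, their absence will not exclude R-loops.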